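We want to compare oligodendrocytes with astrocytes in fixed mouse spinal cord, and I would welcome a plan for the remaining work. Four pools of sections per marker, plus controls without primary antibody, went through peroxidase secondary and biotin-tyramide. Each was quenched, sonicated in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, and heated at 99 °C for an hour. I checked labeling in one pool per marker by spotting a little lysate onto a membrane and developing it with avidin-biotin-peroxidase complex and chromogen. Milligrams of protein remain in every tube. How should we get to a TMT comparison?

A hasty analysis would single out the two checked pools, dropping them or fitting a staining term for a treatment they never received. That question arises when the sections themselves are developed before lysis, so that avidin and precipitate enter the extraction. Even then, tissue stained with Deep Space Black can generally be kept after hot SDS lysis and compared with its unstained partners.

Your detection reagents touched only the drops on the membrane. All the lysate left in the tubes has the same history, so follow the ordinary workflow.

1. Clarify each lysate separately, measure protein with a detergent-compatible assay, and take equal amounts. This also makes up for the small volumes you spotted.
2. Reduce and alkylate, then dilute to 2% SDS.
3. Capture on equal amounts of streptavidin beads, wash, and digest on the beads. Handle the controls without primary antibody identically, since they reveal endogenous biotinylated proteins and nonspecific binding.
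4. Label each digest with its own randomly assigned TMT channel, combine the samples, and acquire the data.
5. Inspect total signal per channel before normalizing, to catch failed capture or labeling. Expect the controls to be weaker, and do not scale them up to match the marker samples.
6. Run principal component analysis and draw a clustered heatmap as routine quality control. Pools should group by marker. If one strays, review its antibody labeling, protein input and bead handling.
7. Identify proteins enriched over the controls, then compare oligodendrocytes with astrocytes using all four pools in each group and correcting for multiple testing. You need no staining covariate and no comparison of checked with unchecked pools.

Record which animals supplied each pool. Pools cut from the same cord are technical replicates, so conclusions about mice in general require independent animals.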